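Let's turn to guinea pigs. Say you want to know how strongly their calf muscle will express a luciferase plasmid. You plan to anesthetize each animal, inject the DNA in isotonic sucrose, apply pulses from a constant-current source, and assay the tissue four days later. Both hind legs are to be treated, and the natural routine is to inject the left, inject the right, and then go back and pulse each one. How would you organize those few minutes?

The light you measure comes from DNA admitted by an electric field, and at fixed current that field is stronger when conductance is low. In mouse calf muscle, sucrose lowers conductance only briefly, and a minute's wait before pulsing roughly halves expression, probably because the field weakens. Your routine leaves both legs waiting. The size of any penalty in guinea pigs is unsettled, but avoiding the wait costs almost nothing, so assume it matters. Ready the stimulator before inserting any needle, inject the left leg and pulse it instantly, and only then start on the right.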